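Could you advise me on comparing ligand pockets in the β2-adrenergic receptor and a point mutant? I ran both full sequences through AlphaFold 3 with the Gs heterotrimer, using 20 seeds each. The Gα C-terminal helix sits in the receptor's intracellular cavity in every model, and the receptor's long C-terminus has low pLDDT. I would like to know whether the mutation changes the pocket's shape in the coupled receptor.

A quick overlay of the two top-ranked models could mistake variation between seeds for an effect of the mutation, so use the whole ensembles.

Your inputs can stay as they are. A disordered tail becomes a concern when the intracellular cavity is vacant, because AlphaFold 3 can insert it there and bias the helices toward opening. That calls for cutting after helix 8 and predicting again. In your models, Gα already fills the cavity, and the coupled state is the one you want. You can leave the uncertain tail out of the measurements as usual.

Choose two Cα distances across the ligand pocket, using confidently placed residues, and measure them in every model. Plot a two-dimensional histogram for each receptor and mark an experimental Gs-bound structure. Then ask whether the mutant's shift stands out from the spread between seeds. Follow up any shift with ligand-binding measurements in the presence of Gs. Overlapping distributions would not rule out an effect, since the predictor can miss the consequences of single substitutions.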